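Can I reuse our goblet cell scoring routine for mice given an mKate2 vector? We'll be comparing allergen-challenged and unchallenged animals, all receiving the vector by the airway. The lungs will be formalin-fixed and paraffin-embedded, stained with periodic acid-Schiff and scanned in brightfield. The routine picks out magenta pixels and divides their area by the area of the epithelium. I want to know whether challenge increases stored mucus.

Yes, your routine is fine. The time to worry about mKate2 is when you measure a fluorescent stain through Texas Red filters. The protein remains fluorescent in paraffin sections of mouse lung, so it can add to the area attributed to a dye such as Alexa Fluor 594. People doing that experiment should move their stain, usually trying Alexa Fluor 647 first.

You are reading periodic acid-Schiff in brightfield. Your scanner records the light absorbed by the magenta reaction product, and the reporter's fluorescence doesn't enter that measurement.

Stain the two groups together, scan with constant illumination and white balance, and outline the epithelium in comparable airways. Apply the same colour threshold throughout, glancing at the overlays as you normally would to see that they follow the goblet cells. Then divide magenta area by epithelial area and summarise the values for each mouse before comparing groups.

You need no extra fluorescence controls and no reporter correction, so go ahead with the scoring as planned.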